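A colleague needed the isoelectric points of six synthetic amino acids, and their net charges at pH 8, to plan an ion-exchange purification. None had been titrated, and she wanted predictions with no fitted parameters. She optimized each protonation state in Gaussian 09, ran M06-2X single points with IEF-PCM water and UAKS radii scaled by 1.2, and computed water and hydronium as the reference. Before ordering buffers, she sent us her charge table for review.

IEF-PCM is the customary choice, but with these cavities it can put pKa values about two units too high. That raises the isoelectric points and makes the predicted charges too positive. Some electron density lies outside the cavity, especially in anions and zwitterions, and continuum models treat it differently. She should recompute with D-PCM and explicit escaped-charge compensation, which appears to reduce the upward bias and should cut the typical error by half a unit to one unit.

She can keep the lowest conformer of each state, optimized in solution at a level such as IEF-PCM/6-31+G*, along with its thermal correction. The new single points use `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the additional PCM section. That last keyword is essential, because D-PCM loses its advantage without it. The output must show the compensation and the cavitation, dispersion and repulsion terms. She should leave the cavity and basis alone, since tighter cavities can shift results by many units and larger bases usually worsen them.

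Water and hydronium get identical treatment, as experimental solvation energies could spoil the error cancellation. After adding thermal corrections, she obtains ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol, at 298 K with all species at 1 M. Then pKa = ΔG/1.364 − 1.74.

As a check, water autoionization should give about 15–16 from pKw = ΔG/1.364 − 3.48, against the measured 14. Support for these settings is narrow, so she should also inspect signed errors by group on known analogues.

Finally, she can recalculate charges with the Henderson–Hasselbalch equation and estimate each isoelectric point by averaging the two pKa values flanking the neutral form. Errors of roughly one unit for backbone carboxyls, two for amino groups and three for side chains will remain, so she should scout several buffers.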